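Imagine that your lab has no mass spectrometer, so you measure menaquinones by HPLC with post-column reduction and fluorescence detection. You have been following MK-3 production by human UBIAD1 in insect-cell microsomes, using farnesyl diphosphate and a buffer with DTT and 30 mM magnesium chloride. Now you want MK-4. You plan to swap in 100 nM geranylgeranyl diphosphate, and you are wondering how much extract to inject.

Before you touch the injection volume, leave out the magnesium. In these microsomes it helps the farnesyl and geranyl reactions up to 30 mM, but it holds back the geranylgeranyl reaction. Your inherited buffer would cost you MK-4, whatever detector you owned.

Run the new donor with 0, 0.1, 1, 10 and 30 mM added, expecting the biggest peak at zero, and choose from those peaks. Do look for yourselves, because labs have had conflicting results. Every donor needs its own series, and every new preparation needs its pH checked as well.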